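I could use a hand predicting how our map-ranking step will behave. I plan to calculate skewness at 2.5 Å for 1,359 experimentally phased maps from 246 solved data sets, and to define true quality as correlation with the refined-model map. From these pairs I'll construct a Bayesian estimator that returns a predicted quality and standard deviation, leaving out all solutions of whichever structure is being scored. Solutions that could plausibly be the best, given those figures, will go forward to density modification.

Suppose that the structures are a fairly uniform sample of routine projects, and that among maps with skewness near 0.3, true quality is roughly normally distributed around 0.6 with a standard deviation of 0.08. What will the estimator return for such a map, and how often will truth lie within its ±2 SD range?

The estimator is learning the distribution of true quality at a given skewness, so the question is whether its reported width could differ from its real error. It would be overconfident if it had already seen close relatives of the map being scored, but leaving out every solution of that structure removes this leak. A mismatched prior could also bias it, but your training and scored maps come from the same fairly uniform population.

Related solutions do make the effective sample smaller than 1,359. Even so, if only thirty or so independent structures inform the region near 0.3, the mean is uncertain by roughly 0.015. Added in quadrature to 0.08, that gives about 0.081, which is negligible. Binning or smoothing would similarly have to be coarse, adding something like 0.05 of spread, before the intervals became noticeably too wide.

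You should therefore get a predicted quality of about 0.60 with a standard deviation of about 0.08. Truth should lie within roughly 0.44 to 0.76 about 95% of the time, give or take a few percentage points in your finite sample. Those figures are a sound basis for sending plausible best solutions to density modification.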